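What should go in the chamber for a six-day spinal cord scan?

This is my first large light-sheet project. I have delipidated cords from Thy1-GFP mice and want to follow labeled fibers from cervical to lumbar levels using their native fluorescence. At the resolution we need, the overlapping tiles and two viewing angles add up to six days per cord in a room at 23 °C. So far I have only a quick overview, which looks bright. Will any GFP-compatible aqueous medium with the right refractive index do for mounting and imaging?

Add 1% EDTP by weight to the chamber liquid, and use the same concentration for index matching and embedding. Order it as Quadrol, and take care that nobody substitutes EDTA.

Even in a compatible medium, GFP loses signal through illumination and through simply sitting at room temperature. By day six, dim fibers can appear to end when they actually continue. EDTP slows both losses and can make cleared tissue nearly half again as bright.

For each 100 g, combine 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water. Alternatively, try 1 g in 99 g of your usual medium, though Histodenz media and SDS-cleared tissue need their own pilots. Check the refractive index afterward.

Soak the cords at 25 °C in the dark, with fresh solution every day, until they are transparent. Mount them in 2% agarose prepared in that solution and let it set at 4 °C. Then fill the chamber with the supplemented solution. This matters because a plain bath will draw the additive back out.

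Stay at 1%, since much higher doses change tissue size more. Don't count on ascorbate or extra triethanolamine to do the same job.

Support for week-long protection is largely qualitative, so rehearse your exposure schedule on adjacent slices in supplemented medium, plain medium and plain medium adjusted to the same measured pH. That third condition is needed because EDTP is alkaline and GFP is pH-sensitive. After equilibration, record starting intensities and dimensions. At the end, remeasure both and divide final by starting intensity, subtracting background from each. Leave a few fields unlit in between to see what time alone costs.

You will still get some bleaching, so keep the laser low and revisit your first cervical tile when the real scan ends.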